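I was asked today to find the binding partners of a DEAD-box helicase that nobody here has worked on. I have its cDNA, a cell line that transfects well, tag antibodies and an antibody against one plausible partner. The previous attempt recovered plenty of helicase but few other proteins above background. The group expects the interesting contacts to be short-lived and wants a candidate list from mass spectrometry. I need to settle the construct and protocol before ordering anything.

These enzymes let go as they turn over ATP, so I need a way to pause the cycle. My reflex is to copy the motif II glutamate-to-glutamine change that traps Vasa. But nobody has validated it for this protein, and in another helicase it can reduce partner binding. Even showing that it stops hydrolysis and grips RNA would not tell me that it holds proteins. I would rather let normal complexes assemble in cells, then withdraw the magnesium that hydrolysis needs.

1. I will express the full-length wild type, with tag-only cells as my negative control.
2. I will lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. No magnesium or ATP goes in. I must check that the beads tolerate dithiothreitol.
3. I will bind for an hour at 4°C and wash three times, keeping EDTA present.
4. In parallel, I will process one small sample with 5 mM magnesium acetate replacing EDTA, and another with magnesium plus ATP or AMP-PNP. I cannot skip the last one, because some partners bind only with nucleotide while others are driven off by it.
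5. I will blot for our candidate, divide its signal by recovered bait, and see which buffer enriches it most over the control. If the antibody fails, I can compare bait-specific bands by silver staining.
6. Since our goal is discovery, I will send samples both with and without nucleotide for mass spectrometry.
7. I will check hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase. A longer list need not be more specific.

Chelation has been tried on very few helicases, so my pilot matters. I will avoid it for metal-dependent complexes such as ribosomes and restore magnesium for activity assays. A mutant gets used only if it beats wild type in the same pilot.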